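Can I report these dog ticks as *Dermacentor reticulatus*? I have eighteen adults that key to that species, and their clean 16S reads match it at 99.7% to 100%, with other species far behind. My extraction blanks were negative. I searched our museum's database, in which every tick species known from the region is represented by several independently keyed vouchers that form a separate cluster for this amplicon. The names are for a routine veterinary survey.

Yes, report them as *Dermacentor reticulatus*.

A best hit can mislead when the reference bears the wrong name, especially if the true species has no correctly labelled sequence to compete with it. That can happen even with a perfect match to a complete mitogenome. It is a concern when you rely on a record whose amplified region has never been compared with independently identified members of its species.

Your description of the museum's database settles that concern. Its names come from several separately keyed vouchers, those vouchers cluster by species over the very fragment you sequenced, and the regional alternatives are all available to compete. Your matches clearly favour one species, and the adult morphology agrees. Rebuilding the reference tree or adding another marker would contribute little to this survey.

Make the ordinary check that each alignment covers nearly the whole read, then enter the top hit's name. Record the identity, coverage, reference voucher and database version, and state that identification was by morphology and 16S.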